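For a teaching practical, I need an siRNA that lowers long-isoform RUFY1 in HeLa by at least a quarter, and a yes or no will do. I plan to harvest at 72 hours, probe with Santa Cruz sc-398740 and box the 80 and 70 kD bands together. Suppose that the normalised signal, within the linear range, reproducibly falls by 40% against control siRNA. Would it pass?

Your box admits bands because they have the right sizes, which lets an unrelated molecule pass for the intended one. Plant geneticists can be fooled that way when a related gene yields a PCR product as long as the target's.

With this antibody in HeLa, the 70 kD band is indeed non-specific and survives knockdown, so an exact long-isoform measurement uses the 80 kD band alone. But to give you a false pass, the extra signal would have to exaggerate the fall, and a constant band can only shrink it. A 40% drop in the sum means at least that much in the long isoform. Keep your box, and accept the siRNA on that result.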